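Several hundred genes of the gum bacterium Tannerella forsythia are largely absent from a sister species. I have been reading how the sister's DNA, better represented in ancient dental plaque, gets filed under the familiar name. Line up old and modern samples, and one bacterium seems to have acquired virulence genes recently.

My other reading concerned a lung-function reference pooled across ancestries, which predicts surprisingly large volumes in the very old. Probably the curve flattens because Europeans, whose predicted volumes are largest, dominate that end of the data. In both cases, the membership changes along what looks like a single history.

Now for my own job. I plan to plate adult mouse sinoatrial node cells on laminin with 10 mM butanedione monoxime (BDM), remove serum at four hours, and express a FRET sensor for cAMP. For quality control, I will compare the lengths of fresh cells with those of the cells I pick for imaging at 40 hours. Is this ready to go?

My two time points have different admission rules. The first takes ordinary fresh cells, and the second takes whatever still looks worth imaging. Those cells would prop up the end of my curve, much as large lungs seem to in the reference. I could write "morphology preserved" with most of the dish rounded up. Unlike the bacteria, though, my groups can be told apart by eye, so I only need to count everyone.

Sampling cannot tell me which drug works. That is a matter of observation: in BDM these cells can shorten and round up as though unsupplemented, with a few staying pristine, for unknown reasons. Blebbistatin at about 6.5 µM holds length, but loses some spindles and adds fluorescence that disturbs FRET. I will use 20 µM (S)-nitro-blebbistatin, which holds both length and spindle fraction, and wash it out before recording.

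Other labs' experience varies, so first I will split three isolations among that drug, BDM and plain medium. I will score random wide fields at 0 and 40 hours for midline length and spindles as a percentage of all cells.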